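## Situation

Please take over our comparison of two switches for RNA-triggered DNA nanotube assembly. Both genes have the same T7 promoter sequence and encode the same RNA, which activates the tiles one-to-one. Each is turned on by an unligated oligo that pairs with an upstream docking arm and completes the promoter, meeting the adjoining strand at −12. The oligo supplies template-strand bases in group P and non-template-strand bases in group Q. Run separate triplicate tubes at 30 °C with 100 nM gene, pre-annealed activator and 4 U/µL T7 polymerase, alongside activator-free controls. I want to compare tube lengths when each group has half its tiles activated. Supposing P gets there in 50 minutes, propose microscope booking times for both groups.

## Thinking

The same promoter and the same RNA make it tempting to book both groups at 50 minutes. But what does the polymerase actually meet? After annealing, each gene has a complete promoter sequence with a break in one backbone. The break is in the template strand for P and the non-template strand for Q.

Activator binding should not separate them, because it is finished before the clock starts. Nor should the polymerase have to copy across a break, since −12 lies upstream of the start site. Once made, the RNA is identical and activates tiles identically. Any large difference must therefore arise in promoter recognition or initiation.

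My first instinct is that damaging the template strand is worse, but at −12 neither strand is being copied. From what I know of T7 polymerase, it grips one face of the duplex, reading the minor groove around −17 to −13 and the major groove around −11 to −7. As I picture that geometry, the non-template backbone near −12 runs between those contacts, against the protein, while the template backbone faces further away. Q's nick could therefore disturb the grip more. That is a structural inference, and I cannot calculate a rate from it.

Would 100 nM gene saturate the enzyme and hide weaker binding? It might, but a nicked promoter need not be saturating, and bound enzyme may still initiate poorly. Leak could speed up either group, though the activator-free controls will reveal that. With one RNA needed per tile, a threefold fall in transcription would roughly triple the wait, and enzyme decay could stretch it further.

I think Q is more likely slower than equal or faster, with much less confidence about the factor. Before committing the microscope, I would time half activation in one pilot of each, measuring activated tiles directly, for example on a native gel. Provisionally, I would book P for 40 to 70 minutes and Q for two to four hours after starting, expecting Q near 150 minutes and moving its slot to match the pilot.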